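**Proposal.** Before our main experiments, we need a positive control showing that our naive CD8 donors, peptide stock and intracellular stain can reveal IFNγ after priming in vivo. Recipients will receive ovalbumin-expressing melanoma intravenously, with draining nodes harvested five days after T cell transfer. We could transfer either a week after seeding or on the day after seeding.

**Review.** Sampling just after an intervention risks crediting the system with the intervention's effects. In this model, the vigorous day 1 response is probably driven by injection debris. Established nodules, even small and nonprogressing ones, can induce activation in tumor-free nodes with little subsequent IFNγ. Findings vary between laboratories, so your main experiments should check that.

The artifact misleads only when used to describe the tumor. You want evidence that cells and reagents work, and a helpful push from the injection serves that purpose. A blank result at one week could reflect either biology or a failed stain.

Choose day 1. Harvest five days later, restimulate with peptide for five hours, and use the IFNγ signal as your positive control.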